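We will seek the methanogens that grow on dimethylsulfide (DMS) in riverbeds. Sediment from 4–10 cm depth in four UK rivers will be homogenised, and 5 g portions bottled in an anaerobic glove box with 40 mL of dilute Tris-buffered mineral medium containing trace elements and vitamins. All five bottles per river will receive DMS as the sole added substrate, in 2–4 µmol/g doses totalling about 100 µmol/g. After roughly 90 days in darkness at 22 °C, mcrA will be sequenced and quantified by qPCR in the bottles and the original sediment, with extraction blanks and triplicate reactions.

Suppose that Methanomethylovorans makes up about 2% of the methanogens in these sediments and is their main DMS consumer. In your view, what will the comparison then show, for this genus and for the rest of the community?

The outcome depends on how much growth the DMS can support relative to the starting population. Each mole yields about 1.5 moles of methane, so complete consumption gives about 150 µmol per gram of sediment. At a few grams of dry biomass per mole of methane, that means very roughly 10⁸–10⁹ new cells per gram. If the sediment starts with a plausible 10⁶–10⁸ methanogens per gram, the new growth would at least rival the whole original community and probably far exceed it.

With no DMS-free bottles, could 90 days in medium produce the shift by itself? Residual organic matter would have to support growth comparable to that on DMS. Unamended river sediment might yield roughly a few to a few tens of micromoles of methane per gram over this period, mainly through acetate and hydrogen, which Methanomethylovorans does not use. Incubation could therefore reshuffle the other genera, but it would neither mimic nor conceal a large enrichment of this one. The small, repeated doses also make DMS inhibition unlikely.

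Methanomethylovorans should rise from about 2% to the dominant methanogen, probably a majority of mcrA reads in all four rivers. Total mcrA copies per gram should increase, with this genus growing by roughly a hundredfold or more. Acetate and hydrogen users will fall sharply as a share of reads, mostly through dilution, while their absolute numbers change much less.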